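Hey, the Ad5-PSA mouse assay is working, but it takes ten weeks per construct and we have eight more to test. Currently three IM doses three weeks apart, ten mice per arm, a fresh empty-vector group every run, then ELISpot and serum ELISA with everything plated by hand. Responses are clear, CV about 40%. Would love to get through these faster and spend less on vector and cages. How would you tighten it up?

I'd screen all eight with a single dose and a day 14 ELISpot, then run the full schedule only on the best two. Ad5 primes strongly, and anti-vector immunity limits what the later doses add.

1. Bridge as you screen. Include your current construct as the reference in each run, plus a known weaker one if available, to check that the short assay preserves their ranking.

2. Use six mice per arm. With a 40% CV, that gives roughly 80% power for a twofold difference in a single comparison. Keep ten or more for finalists, where you may need to resolve 1.5-fold.

3. Share controls. Run two staggered batches of four constructs, each with the reference and three empty-vector mice. That is 66 mice and 66 doses, against 160 mice and 480 doses now, and it finishes in about a month.

4. Use a submaximal dose. Around 10^8 to 10^9 viral particles is a reasonable starting range, since saturation hides differences. Titre all preps the same way, check particle to infectious unit ratios, and freeze single-use aliquots.

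5. Check expression first. A PSA ELISA or western on transduced cells takes two or three days and can eliminate duds before they cost you cages.

6. Simplify the plating. Use precoated ELISpot plates, one PSA peptide pool and an electronic multichannel, with duplicates at 100,000 and 250,000 cells. Freeze the sera and run them together at three dilutions against a pooled standard.

Randomise constructs across cages, and set the advancement rule beforehand, such as the top two that at least match the reference. Freeze spare splenocytes so a failed plate doesn't cost you a cohort.

If antibody is your deciding readout, finish at day 28 instead, because titres are still rising at day 14. If the constructs are designed to improve memory or boosting, use two doses four weeks apart and read two weeks later, since an early screen could miss that advantage.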